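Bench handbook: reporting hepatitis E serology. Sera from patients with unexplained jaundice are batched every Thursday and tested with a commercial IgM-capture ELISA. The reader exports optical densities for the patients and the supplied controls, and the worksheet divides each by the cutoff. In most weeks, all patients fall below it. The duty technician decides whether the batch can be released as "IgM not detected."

Release negatives only when an independently confirmed hepatitis E IgM serum reads positive in the same run.

1. Add that serum to every batch, especially with new lots. Supplied controls may be biotinylated IgM, which develops color even when failed antigen or detection antibody makes every patient negative.
2. Choose a weak but dependable positive, because strong ones can mask fading sensitivity.
3. Include a known negative serum to reveal background.
4. If the independent positive fails, withhold the batch and retest with working reagents, since infections could have been missed.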